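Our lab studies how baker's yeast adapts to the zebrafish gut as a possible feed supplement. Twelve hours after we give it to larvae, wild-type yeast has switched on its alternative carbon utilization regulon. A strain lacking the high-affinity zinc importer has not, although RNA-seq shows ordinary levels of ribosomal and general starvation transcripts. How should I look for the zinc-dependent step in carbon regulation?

First induce an unrelated fluorescent reporter in both strains inside the larvae, once soon after entry and, in another group, at twelve hours. Quiescent yeast could miss every induction while retaining ordinary transcript proportions. Validate the reporter in culture, set thresholds with vehicle controls, and compare the responding fraction of independently labeled cells with time-matched wild type. Check viability by plating. If living mutants lose their early response while wild type keeps responding, that indicates quiescence. If they retain it, pursue carbon regulation. This concern comes from one bacterium in macrophages, so it needs testing in yeast.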